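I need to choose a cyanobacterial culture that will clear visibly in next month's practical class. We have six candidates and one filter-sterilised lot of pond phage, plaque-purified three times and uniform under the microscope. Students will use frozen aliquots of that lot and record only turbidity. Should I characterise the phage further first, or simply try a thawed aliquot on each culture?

Stray bacteria could cloud the tubes, but the lot is filtered.

I notice that one appearance is standing in for one identity, which fails whenever different things look the same. Two similarly sized plasmids, for instance, can make one gel band. Distinct phages can likewise stay together through repeated picking and even gradient banding, so naming one as the owner of a host range takes de novo assembly, with specific PCR if several genomes appear.

But that error requires me to credit a result to a particular phage. This lot may be mixed, and the students will still add exactly what I tested. Its membership can't change which culture I should choose.

I'll take the second route, testing thawed aliquots at the class dose beside untreated cultures, and choose the strain that this stock clears most reliably.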